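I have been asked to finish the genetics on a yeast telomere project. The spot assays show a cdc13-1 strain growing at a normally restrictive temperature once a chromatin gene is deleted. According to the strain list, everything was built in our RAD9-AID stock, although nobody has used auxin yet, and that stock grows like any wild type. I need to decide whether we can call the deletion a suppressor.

Ordinarily I would disregard a shared, uninduced tag, but that assumes it affects every genotype equally. A degron alone can cut abundance as much as tenfold, even without TIR1. Healthy cells would hardly miss Rad9, while cdc13-1 cells could escape arrest. I will blot tagged and untagged cells with an antibody to Rad9 itself, then spot cdc13-1 and the double mutant, each with both RAD9 alleles. If the tag alone improves growth, it is a suppressor. The deletion earns independent credit only if it also rescues with untagged Rad9.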